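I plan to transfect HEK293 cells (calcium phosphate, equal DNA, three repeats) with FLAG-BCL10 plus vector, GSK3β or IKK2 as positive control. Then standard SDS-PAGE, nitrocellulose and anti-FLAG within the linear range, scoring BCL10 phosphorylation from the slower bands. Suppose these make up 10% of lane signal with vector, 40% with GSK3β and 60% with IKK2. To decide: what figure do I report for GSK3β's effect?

Let's start with what differs between our lanes besides phosphorylation. Calcium phosphate transfection varies, and a co-expressed kinase can change BCL10 abundance. But we divide the slower bands by total FLAG signal in the same lane, so loading and expression cancel within the linear range. Would detection cancel too? All forms carry the same tag and are nearly the same size, so transfer and antibody binding should be similar, and any small bias could hardly turn 10% into 40%.

Next we ask whether the slower bands could be another modification. Ubiquitin adds about 8.5 kDa per step, whereas phosphorylated BCL10 characteristically runs as closely spaced bands just above the parent. We see the shift increase with a kinase, and IKK2, a known BCL10 kinase, gives us the reference pattern. Most of the added signal would have to be something else to overturn our reading, which is unlikely. Collapse with lambda phosphatase would confirm it.

So we report that GSK3β raises the shifted, phosphorylated fraction of BCL10 from 10% to 40%, a fourfold increase or 30 percentage points, with the spread across repeats. We show IKK2's 60% alongside as the positive control. The figure describes mobility-shifted BCL10 in cells and does not establish direct phosphorylation by GSK3β.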